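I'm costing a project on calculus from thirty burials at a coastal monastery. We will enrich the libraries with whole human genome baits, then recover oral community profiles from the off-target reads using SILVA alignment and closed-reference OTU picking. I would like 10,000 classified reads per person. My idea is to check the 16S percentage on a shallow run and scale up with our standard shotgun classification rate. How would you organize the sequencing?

Have the shallow run measure assigned reads directly. Human genome capture, taken as a whole workflow, roughly halves the share of apparent 16S reads that receive an OTU in calculus. The 16S percentage doesn't decline, so your check would look reassuring while the shotgun rate overestimated your usable data.

If you can set aside uncaptured aliquots, shotgun those for the microbes. Otherwise, do this:

1. Sequence three or four libraries before and after capture, subsample to matching read totals, and analyze them identically.
2. Count unique 16S reads and unique assigned reads per million sequenced, including duplicates in the total.
3. If only the assignment rate drops and the assigned yield holds, buy no extra depth, since unassignable reads are swelling the 16S count.
4. If the assigned yield drops, try scaling depth by the yield before capture divided by the yield after, and confirm that you gain unique assigned reads.
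5. Rarefy on assigned counts and compare the pairs, expecting similar overall phylum proportions.

For the quote, divide 10,000 by the captured yield to get millions of reads per person.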